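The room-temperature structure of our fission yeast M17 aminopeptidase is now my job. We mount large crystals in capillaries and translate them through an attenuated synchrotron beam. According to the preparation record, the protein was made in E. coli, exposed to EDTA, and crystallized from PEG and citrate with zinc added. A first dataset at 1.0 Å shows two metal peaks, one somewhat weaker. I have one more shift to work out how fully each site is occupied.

An occupancy means little until I know the element. I could simply refine two zincs, but manganese from the host can withstand EDTA and fail to exchange. Since 23 electrons divided by 28 is about 0.8, a full manganese site would look like a mostly filled zinc site. Anomalous peaks at 1.0 Å would appear either way, and restraints could conceal bonds 0.1 Å too long. There is too little evidence to say how likely this is, so I will spend the shift finding out.

First, I will back-soak a crystal before mounting it, so that zinc in the liquor does not dominate the fluorescence spectrum. The lines I want are 5.90 keV for manganese and 8.64 keV for zinc.

The essential step is collecting on both sides of zinc's 1.283 Å edge. I will use 0.98 and 1.305 Å on fresh stretches of the same crystal and process with Friedel mates separate. Both anomalous difference maps get refined model phases and an identical resolution cutoff.

Peak height roughly follows occupancy times f″, so occupancy cancels in each site's ratio. Zinc's f″ goes from about 2.5 to 0.5 electrons, giving 0.2. Manganese's goes from 1.3 to 2.1, giving 1.6. An intermediate result could mean a mixture, though I must check the noise against sulfur peaks. A rise could also mean iron, cobalt, nickel, or copper. If fluorescence leaves several candidates, I will bracket more edges, including manganese's at 1.896 Å. Magnesium would give too little signal.

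Then I can refine with the right scattering factors, targeting 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Each site gets its own occupancy, since citrate may have depleted either. I want B-factors close to the ligands' and no residual density.

Should I lose the shift, I will compare the existing metal and sulfur anomalous peaks, request elemental analysis, and mark the assignment provisional. The physiological cofactor remains a separate question.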